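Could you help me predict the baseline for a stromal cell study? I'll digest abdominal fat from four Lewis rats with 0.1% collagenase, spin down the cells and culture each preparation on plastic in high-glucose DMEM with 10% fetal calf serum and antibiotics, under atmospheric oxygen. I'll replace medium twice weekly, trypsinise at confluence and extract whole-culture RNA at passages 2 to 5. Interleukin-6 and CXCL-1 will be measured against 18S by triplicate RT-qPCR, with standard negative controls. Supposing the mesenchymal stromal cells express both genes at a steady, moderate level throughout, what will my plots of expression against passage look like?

Whole-culture RNA reports on every cell in the flask, so the plots will follow the stromal cells provided they dominate by passage 2. The initial pellet also contains blood cells, macrophages and endothelium, and macrophages can express both genes. Could they add an early signal that fades with passage?

They would have to remain numerous or be strongly activated. Nonadherent cells leave with the medium changes, while macrophages divide little in this medium and tend to stay on the plastic during trypsinisation. Meanwhile, the stromal cells expand many times over. By passage 2, leukocytes should be roughly a few percent or less, and you are adding no inflammatory stimulus. Against moderate expression in the stromal majority, that remnant is unlikely to shift the signal beyond ordinary RT-qPCR scatter. Harvesting at confluence each time also keeps the growth state comparable.

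Expect both plots to be essentially flat from passage 2 to passage 5, with interleukin-6 and CXCL-1 clearly detected and the negative controls blank. Each gene's Ct difference from 18S should stay about constant, so expression relative to passage 2 will hover around 1. The four rats may sit at somewhat different levels, and individual points may wander by roughly half a cycle to a cycle, but there should be no consistent rise or fall.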